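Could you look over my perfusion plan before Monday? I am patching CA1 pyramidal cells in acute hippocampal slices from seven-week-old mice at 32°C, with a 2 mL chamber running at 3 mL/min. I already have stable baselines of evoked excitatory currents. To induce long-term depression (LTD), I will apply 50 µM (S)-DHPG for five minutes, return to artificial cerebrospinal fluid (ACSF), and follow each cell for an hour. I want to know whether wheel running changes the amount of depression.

Most people would simply wash the drug out with ACSF, and that is the right choice here.

Washout can fall short when LTD is induced with bath NMDA. In slices from mice this age, even 20 µM for 3 minutes can leave some cells irreversibly depolarized, probably because lingering NMDA sustains current as depolarization relieves magnesium block. That stimulus should be ended with an immediate 5 minutes of the antagonist APV at 100 µM.

Your agonist, however, is DHPG, which activates group I metabotropic glutamate receptors. There is no applied NMDA left in the tissue, and APV would not stop DHPG from acting, so proceed as planned.

1. Record at least ten minutes of stable baseline.
2. Apply DHPG for five minutes, allowing for the tubing delay.
3. Return to ACSF and monitor access resistance throughout the hour.
4. Interleave time-matched recordings without DHPG to measure drift.

Express each cell's final response relative to its baseline. Then compare runners with sedentary mice, accounting for cells that came from the same animal.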